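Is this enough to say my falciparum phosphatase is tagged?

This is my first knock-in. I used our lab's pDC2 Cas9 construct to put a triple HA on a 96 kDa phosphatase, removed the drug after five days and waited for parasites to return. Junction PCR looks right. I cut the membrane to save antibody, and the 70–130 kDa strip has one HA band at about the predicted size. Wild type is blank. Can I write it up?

The Cas9 in many pDC2 constructs has its own triple HA, and parasites can keep making it after the drug comes off. The intact protein runs around 168 kDa, on the piece you cut away, and an apparent breakdown product can run around 95 kDa. Wild type would be blank whichever protein you are seeing, and junction PCR only verifies the DNA.

So look up your construct first. If Cas9 is HA-tagged, borrow a line expressing that Cas9 with no other HA protein. Run it alongside wild type and your knock-in, all at the same stage, on a long gel, and probe the entire membrane. The borrowed line has to show the 168 kDa band to count. You can claim a band that appears in your knock-in alone.

With only a kilodalton between the candidates, you may need a phosphatase antibody, a different tag or a clone shown to lack Cas9. Check clones by plasmid PCR as well as anti-Cas9, which can miss fragments. How often Cas9 lingers is unknown.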